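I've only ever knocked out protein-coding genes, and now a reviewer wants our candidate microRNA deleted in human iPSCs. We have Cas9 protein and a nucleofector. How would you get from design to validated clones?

I'd remove the whole hairpin with two flanking Cas9 guides, because there's no reading frame to disrupt and small indels can leave a functional miRNA. First, check MirGeneDB to confirm that it's well supported and identify paralogues that could compensate. Search the mature sequence against T2T-CHM13 too, since a few miRNAs also match ribosomal DNA repeats largely missing from older assemblies. Whether those supply mature RNA is disputed, so if yours matches, measure it early in your edited cells. Choose two guides per side with CRISPOR, aiming for a 100 to 300 bp deletion that spares host exons, splice signals and neighbouring hairpins. In a tight cluster, a single guide at a Drosha cleavage site is a good alternative.

Start with low-passage, karyotypically normal cells. Complex each modified synthetic sgRNA separately for 15 minutes, using about 20 pmol Cas9 and 50 pmol guide, then combine the pair with 200,000 cells in a 20 µl reaction. On a Lonza 4D, P3 buffer and CA-137 are a good starting point. Recover in 10 µM Y-27632 for 24 hours. After three days, PCR across the locus and keep the best two pairs with no shared guide, which controls for off-target effects.

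Sort single cells into two or three 96-well plates with CloneR or CEPT, or seed sparsely and pick colonies if your line sorts badly. After 10 to 14 days, screen 48 to 96 clones with both flanking and internal PCRs, and sequence the junctions. A lone deletion band can conceal a larger deletion or inversion on the other allele, so check copy number inside and beside the deletion by ddPCR or qPCR. If you get only heterozygotes, retarget one, and use inducible CRISPRi if complete loss seems lethal.

Bank three knockouts and three wild-type clones from the same procedure. Confirm loss of both mature strands by RT-qPCR in a cell type that normally expresses the miRNA, and check that host gene splicing and expression and neighbouring miRNAs are preserved. Test pluripotency markers, top predicted off-target sites and genomic integrity, including 20q11.21 gain. Finally, show target derepression and rescue the phenotype with a mimic or re-expressed hairpin. Allow about three months, plus differentiation.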